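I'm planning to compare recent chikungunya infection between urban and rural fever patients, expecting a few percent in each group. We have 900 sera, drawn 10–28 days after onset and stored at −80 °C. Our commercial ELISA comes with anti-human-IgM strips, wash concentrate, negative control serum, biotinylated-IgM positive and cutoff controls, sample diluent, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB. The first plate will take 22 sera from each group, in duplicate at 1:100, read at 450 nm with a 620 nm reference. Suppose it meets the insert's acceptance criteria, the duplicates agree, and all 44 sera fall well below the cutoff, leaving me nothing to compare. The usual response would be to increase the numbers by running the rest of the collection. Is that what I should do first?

Zero positives among 44 is unremarkable in itself. At an assumed prevalence of 3%, it would happen about 26% of the time, so sampling alone could explain the plate, and more sera would be the remedy if the assay is known to work.

The specimens give little cause for doubt. IgM is normally detectable at 10 to 28 days and keeps well at −80 °C. A 1:100 dilution is typical, and the capture format largely avoids competition from IgG. The wavelengths suit stopped TMB, and agreeing duplicates argue against erratic pipetting.

That leaves what passing the acceptance criteria actually proves. A positive control ordinarily validates a run because it passes through the same binding steps as a patient's antibody. Here, patient IgM must be captured, bind the viral antigen and then retain the biotinylated detection antibody. The positive and cutoff controls already carry biotin, so they can bind streptavidin-peroxidase directly. They verify the strips, conjugate and substrate, but would develop colour even if the antigen or detection antibody were degraded, wrongly prepared or omitted. The negative serum would look normal too.

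A truly negative set and a failure of either reagent would therefore produce the same plate. Nothing shows that a reagent has failed, but running the remaining 856 sera in duplicate would commit about 20 more plates with the same blind spot.

The rest of the collection should wait. First run an independently confirmed chikungunya IgM-positive human serum, ideally of modest strength, through the full procedure at 1:100 with the same reagents. If it reads positive, accept the 44 negatives and proceed, and if it does not, resolve the fault and repeat them. Confidence in this order is high, although the kit may well prove sound.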